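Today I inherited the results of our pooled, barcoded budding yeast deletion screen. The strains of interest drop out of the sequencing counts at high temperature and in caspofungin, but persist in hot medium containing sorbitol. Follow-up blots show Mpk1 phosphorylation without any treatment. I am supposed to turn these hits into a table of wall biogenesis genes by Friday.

Barcode depletion looks identical whether a wall is weak or a fortified wall is overloaded by turgor, and either condition activates Mpk1. I therefore need individual cultures. For each hit, I will follow Zymolyase lysis against wild type, assay unstressed intracellular glycerol per unit of density, and delete both GPD1 and GPD2 to stop glycerol production. Slow lysis, excess glycerol and suppressed phenotypes would place the gene under glycerol homeostasis. Quick lysis, ordinary glycerol and persistent phenotypes would favor wall biogenesis. Untested or conflicting hits get the label "constitutive wall stress."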